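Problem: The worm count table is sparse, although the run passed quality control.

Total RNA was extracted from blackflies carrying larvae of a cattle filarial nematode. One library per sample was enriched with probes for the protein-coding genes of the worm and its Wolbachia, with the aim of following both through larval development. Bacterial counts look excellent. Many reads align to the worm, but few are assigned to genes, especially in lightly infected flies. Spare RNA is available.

Likely cause: Coding-sequence capture may not replace poly(A) selection for a eukaryote. Leaving rRNA out of the baits does not ensure that it washes away. Even when about 90% of bacterial reads are coding, expect only 20-30% of worm-mapped reads from total RNA to be countable, versus about half after poly(A) selection. Much of the loss is rRNA that maps to repeated loci.

Remedy:

1. Divide the spare RNA before library preparation. Capture the worm from poly(A)-selected libraries and Wolbachia from total RNA libraries. This change matters most. Share one total RNA library only if material is limiting, and do not select if the transcripts you need lack poly(A) tails.

2. Confirm that the baits come from the annotation used for counting, since unbaited genes are largely lost. Screen them against target and blackfly rRNA, and exclude supposed coding genes that overlap rRNA from counts. The cause of carryover is unsettled, so screening alone may not cure it.

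3. Calculate reads as desired coding counts / (target-mapped fraction × coding fraction), then allow for duplicates. Start with coding fractions of 0.9 for Wolbachia, 0.45-0.55 for selected worm libraries, and 0.2-0.3 for unselected ones. Use the low end for light infections. If a quarter of reads map to the worm, three million counts from total RNA require 3 million / (0.25 × 0.20), or 60 million reads.

4. Pilot the lightest infection, mapping to fly, worm, and bacterium together. Measure the target-mapped, coding, multimapping, and rRNA fractions. Retain multimappers, because filtering them hides the rRNA. Recalculate depth, and consider rebuilding any unselected library that rRNA dominates.

5. Subsample the final reads to confirm that gene detection levels off.

These starting values rest on little evidence, and results differ among laboratories, so let your pilot decide.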